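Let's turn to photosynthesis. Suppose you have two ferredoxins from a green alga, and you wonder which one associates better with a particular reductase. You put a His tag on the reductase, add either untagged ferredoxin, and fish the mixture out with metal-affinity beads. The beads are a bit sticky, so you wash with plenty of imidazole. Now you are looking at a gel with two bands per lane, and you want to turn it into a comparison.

Most of you would divide ferredoxin by reductase. That assumes reductase is lost regardless of what it binds. But imidazole pulls some tagged protein off too, and sometimes a complex holds on better than the tagged protein alone. We don't know how common that is, and the mechanism is unsettled.

Imagine that the first ferredoxin gives six picomoles, with six of reductase. The second gives two, with three of reductase. You recovered a third as much ferredoxin, yet your ratios say two thirds. You have divided away part of your answer.

So fix what goes in: the same reductase, beads, washes and share loaded on the gel. Read each protein against its own standards. Subtract whatever ferredoxin comes down without reductase, then divide one corrected ferredoxin amount by the other at the same dose.

And always run reductase by itself. Graph its recovery next to that in the mixtures, over independent repeats. If they agree, you may normalize. If recovery climbs with ferredoxin, show that as a finding and keep it out of the denominator.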